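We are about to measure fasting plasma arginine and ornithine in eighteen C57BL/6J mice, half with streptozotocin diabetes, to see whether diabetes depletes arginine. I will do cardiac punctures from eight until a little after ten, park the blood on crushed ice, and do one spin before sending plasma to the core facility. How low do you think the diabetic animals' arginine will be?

Taken at face value, your results could show severe depletion in mice that never had it. Expect that some of the earliest tubes may read under 20 µM arginine and over 150 µM ornithine, as happens in some mouse blood after two hours or so on ice. The holding time is probably responsible, perhaps by letting arginase act in the tube. Healthy fasted controls should average nearer 70–115 µM arginine and 60–85 µM ornithine, and you need comparable handling to learn where the diabetic mice fall.

Have a partner take each EDTA tube from you, centrifuge it right away and quick-freeze the plasma for storage at −80°C.

If a single spin is your only option, try it beforehand on several diabetic and several healthy mice. Divide each draw, separating half immediately and half after the full session on ice. Note hemolysis, freeze each plasma promptly and submit them together. Read every pair separately, as only some may shift. Unless all the shifts are minor beside the diabetes effect you want to detect, spin as you go.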